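Cdkn1a, a gene that halts division, can be among the most strongly induced when chromosome ends lose their protection in mouse fibroblasts. That happens even in cells containing large T, which inhibits the gene's activator, p53. Probably the damage signal mobilises enough p53 despite the inhibitor. The general point is that a protein we've declared out of action may still act while it's physically present.

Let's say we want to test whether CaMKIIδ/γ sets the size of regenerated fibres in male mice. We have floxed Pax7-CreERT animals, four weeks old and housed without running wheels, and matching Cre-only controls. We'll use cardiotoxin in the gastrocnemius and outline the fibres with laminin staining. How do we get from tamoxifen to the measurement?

Again we're tempted to count something as absent because we've interfered with it, and again whatever is left may answer a strong stimulus. Tamoxifen corresponds to large T, injury to chromosome damage, and leftover kinase to p53. Our fibres could look too normal, and we'd miss a modest defect. There's one useful difference: our cells can't replace their protein, so division should exhaust it.

Rest may not. Though the evidence is slim, quiescent satellite cells can retain CaMKII at least three months after deletion. So dose for six days, then weekly, and injure at week 8. Let the muscle rebuild until week 16, and blot myoblasts from a separate cohort. When you've confirmed that the protein is gone, injure that muscle again and measure fibre area 14 days later.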